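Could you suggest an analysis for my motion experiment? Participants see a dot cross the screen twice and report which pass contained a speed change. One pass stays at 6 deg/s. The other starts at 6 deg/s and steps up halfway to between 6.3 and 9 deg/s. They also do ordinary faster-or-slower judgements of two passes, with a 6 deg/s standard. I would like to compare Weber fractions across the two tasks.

The usual score is the full step divided by the starting speed, which exaggerates thresholds when the step straddles the constant speed, because the passes' end speeds then differ by only half the step. Your step starts at the constant speed, 6 deg/s, so the full step equals the difference between end speeds. Go ahead as usual. Fit accuracy against (end speed − 6)/6 for changes and (test speed − 6)/6 for steady passes. Read both thresholds at 75% correct, and report their within-participant ratio with a confidence interval.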